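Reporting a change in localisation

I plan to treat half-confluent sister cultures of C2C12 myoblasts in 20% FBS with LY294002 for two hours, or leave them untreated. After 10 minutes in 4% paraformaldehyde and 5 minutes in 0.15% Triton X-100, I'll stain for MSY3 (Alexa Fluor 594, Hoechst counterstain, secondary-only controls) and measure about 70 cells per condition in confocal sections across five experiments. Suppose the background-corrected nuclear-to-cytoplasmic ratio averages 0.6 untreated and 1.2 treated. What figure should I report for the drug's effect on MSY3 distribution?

I have a ratio measured within each cell, so differences in overall staining strength and illumination largely cancel. Dividing 1.2 by 0.6 gives two, and I want to see whether anything besides MSY3 distribution could produce that change.

My first thought is cell shape. Inhibiting PI3K can reduce spreading, and a thin cytoplasm that only partly fills the optical section looks dimmer than a thick one. To explain this result, though, apparent cytoplasmic intensity would have to halve relative to the nucleus. Confocal sections through the nucleus limit that effect, and any rounding would tend to thicken the cytoplasm and lower the ratio. Using Hoechst to define nuclei and sampling the adjacent cytoplasm in the same plane should keep it small.

I also wonder whether Triton could wash out cytoplasmic MSY3 preferentially after treatment. Ten minutes in 4% paraformaldehyde should retain most of an RNA-binding protein in a thin monolayer, and the permeabilisation is brief and mild. Selective loss of half the cytoplasmic signal is unlikely.

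Then there is the solvent, since LY294002 is usually added in DMSO and my comparison cells are untreated. At the usual level of roughly 0.1% for two hours, DMSO is very unlikely to double the ratio. Matching the vehicle is easy and worth doing, but I would expect the same result.

I would report a twofold increase in the nuclear-to-cytoplasmic MSY3 fluorescence ratio, from 0.6 to 1.2, after two hours of LY294002, with the confidence interval calculated from the five paired experiments. That describes a shift from higher mean intensity in the cytoplasm to slightly higher intensity in the nucleus. I would keep the word ratio in the claim, because the amount of nuclear MSY3 need not have doubled if the cytoplasmic signal also fell.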